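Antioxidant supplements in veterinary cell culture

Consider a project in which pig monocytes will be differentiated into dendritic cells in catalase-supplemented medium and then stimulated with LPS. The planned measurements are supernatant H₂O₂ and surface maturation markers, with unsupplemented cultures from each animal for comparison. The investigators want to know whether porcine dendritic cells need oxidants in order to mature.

A hurried report would describe the cells as oxidant-depleted on the strength of the supernatant, and could have the direction wrong. In LPS-matured human monocyte-derived dendritic cells, seven days with 1000 U/mL catalase reduces external H₂O₂ by approximately one third but increases the internal oxidant signal by approximately 60%. Intracellular oxidants help suppress their CD86. Those cells probably step up oxidant output, perhaps to offset the external loss, or perhaps on being diverted into a macrophage-like state by the enzyme or a contaminant.

Pig cells may respond similarly, so begin by sampling both compartments of each culture. Use an Amplex assay for medium peroxide and CellROX flow cytometry for a general cellular oxidant signal, comparing within animals.

A confirmed rise justifies a second experiment, in which supplemented and unsupplemented cells each receive vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium. Intracellular oxidants count as contributors if a compound reduces the signal and counteracts the marker changes while preserving viability. Check specificity with inactivated catalase, 250 U/mL glutathione peroxidase and an endotoxin assay.

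For this project, add the cellular measurement now and schedule inhibitors only if it shows an increase.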